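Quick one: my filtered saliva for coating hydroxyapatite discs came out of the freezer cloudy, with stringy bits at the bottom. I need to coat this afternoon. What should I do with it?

Spin it down and use the supernatant. Cloudiness and stringy bits are normal in thawed saliva, because freezing makes mucins and other proteins aggregate and can bring down some calcium phosphate. If it was filtered and stayed frozen, it should still form a usable pellicle.

For this afternoon:

1. Finish thawing at room temperature, or briefly at 37 °C, and invert gently for a minute to redissolve what you can. Avoid hard vortexing, since foaming denatures proteins.
2. Centrifuge at about 10,000 g for 10 minutes at 4 °C. If your rotor only reaches 3,000 to 4,000 g, give it 20 minutes.
3. Pipette off the supernatant, leaving a little behind because the stringy pellet lifts easily. A faint haze is fine.
4. Pool all the supernatant for today's experiment so that every disc gets the same coating.
5. If you handled it aseptically, skip refiltering, which costs more protein. Otherwise, pass it through a 0.22 µm low protein binding PES filter after the spin.
6. Cover the discs completely, usually with 0.5 to 1 ml each when lying flat in a 24-well plate. Use your normal coating time, or one to two hours at 37 °C with gentle rocking.
7. Dip them in sterile buffer and inoculate without letting them dry.

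If you end up short, dilute 1:1 with sterile adsorption buffer or PBS, do so for every disc, and note the change. Include one coated, uninoculated disc in medium as a sterility check.

I would only discard the saliva if it smells off, was already turning cloudy before freezing, or sat warm for a long time. In that case, collect fresh saliva on ice, spin and filter it, which takes about an hour.

For the next batch, freeze single-use aliquots at −80 °C if you can, and allow about 20% extra volume for losses at the spin.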